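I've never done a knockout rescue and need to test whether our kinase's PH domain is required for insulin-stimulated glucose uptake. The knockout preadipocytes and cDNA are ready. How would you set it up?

I'd make stable lentiviral pools of the knockout preadipocytes carrying wild-type kinase, a PH deletion or empty vector, then differentiate them alongside parental cells with empty vector. If the domain binds phosphoinositides, add a point mutant in the conserved lipid-binding arginine, since deletions can destabilize or activate a kinase. Use the same small tag throughout and a moderate promoter such as PGK. If the cells still express Cas9, silently mutate the guide site in your cDNA.

Transduce at an MOI of about 0.3, select with an antibiotic the cells aren't already resistant to, and check by western for similar, near-endogenous expression. Freeze stocks early and passage below about 70% confluence, because overgrown cells differentiate poorly.

For 3T3-L1-type cells, induce two days after confluence with 0.5 mM IBMX, 1 µM dexamethasone and 1 to 10 µg/mL insulin, adding 1 µM rosiglitazone to all lines if needed. After two days, switch to medium with insulin alone for two more, then ordinary medium, and assay on days 8 to 12. Compare lipid accumulation, GLUT4 and transgene levels first, since poor differentiation mimics an uptake defect. If the kinase is needed for differentiation, use an inducible wild-type copy to get all lines through it, then withdraw doxycycline before testing.

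Serum starve for two to three hours, move to glucose-free KRH buffer, and give 0, 1 or 100 nM insulin for 20 minutes. Add 0.1 mM 2-deoxyglucose with tritiated tracer for five to ten minutes, wash ice-cold, lyse and count. Glucose Uptake-Glo is a good nonradioactive alternative. Subtract background from wells with 20 µM cytochalasin B and normalize to protein. Collagen-coated plates help keep adipocytes attached.

Run triplicates from three independent differentiations, reporting both basal and stimulated uptake. If wild type rescues and neither mutant does at equal expression, the domain is very likely required. If only the point mutant fails, check its solubility and localization before blaming lost lipid binding, since a mutated domain can sometimes do more harm than a missing one. An immunoprecipitation kinase assay and a membrane-targeted version of the mutant can then help separate lost activity from lost recruitment.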